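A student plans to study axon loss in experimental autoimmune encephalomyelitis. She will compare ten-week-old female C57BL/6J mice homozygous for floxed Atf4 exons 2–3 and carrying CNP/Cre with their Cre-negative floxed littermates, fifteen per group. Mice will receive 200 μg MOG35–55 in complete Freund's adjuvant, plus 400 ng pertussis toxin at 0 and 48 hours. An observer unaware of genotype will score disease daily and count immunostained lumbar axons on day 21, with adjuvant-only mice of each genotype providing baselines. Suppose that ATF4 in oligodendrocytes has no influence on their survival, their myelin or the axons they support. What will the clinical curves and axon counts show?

Let's start with what this immunization relies on. MOG35–55 with adjuvant and pertussis toxin is the standard regimen for young adult C57BL/6 mice, and it needs H-2b presentation, competent T cells and MOG-bearing myelin. Our mice have the right background, age and target. The comparison also assumes that the Cre allele changes nothing else that matters, so we should examine that.

The usual CNP/Cre is a knock-in, leaving carriers with one working Cnp copy, and CNP itself supports axons. Could that mimic an ATF4 effect? One copy would have to be inadequate by thirteen weeks of age. Marked axon degeneration belongs to mice lacking both copies, whereas heterozygotes have mild changes mainly in old age. Inflammation could expose a small weakness, but probably not one visible against ordinary EAE variation.

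We might also worry about recombination outside oligodendrocytes, since activated T cells use ATF4. To shift the curves, deletion would have to reach a substantial share of the responding immune cells. Scattered recombination is unlikely to do that, because unaffected cells can still expand and drive disease.

So we expect essentially overlapping clinical curves, with onset at roughly days 10–14 and a peak near a score of 3 on the usual five-point scale at roughly days 16–20. On day 21, both immunized groups should have fewer lumbar axons than their baselines, especially within white matter lesions, with no meaningful difference between genotypes. Adjuvant-only mice should remain free of paralysis and have similar counts in both genotypes.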